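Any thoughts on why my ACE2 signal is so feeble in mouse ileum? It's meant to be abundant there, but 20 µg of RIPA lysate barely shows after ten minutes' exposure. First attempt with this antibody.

On a first attempt, I'd suspect the antibody, since 20 µg of ileum should give an easy band at about 110 to 130 kDa. The quickest test is to run mouse kidney beside it and stain with Ponceau before blocking. Weak signal in both points to the antibody or blotting, while strong kidney signal points to your ileal prep.

1. The antibody may recognise mouse ACE2 poorly, as many are raised against the human protein. Check that it's validated for mouse Westerns, then try 1:500 to 1:1,000 overnight at 4 °C. Use fresh ECL and check the secondary, since several popular ACE2 antibodies are raised in goat.

2. Gut proteases may have degraded it, especially if Ponceau shows few large proteins in ileum alone. Flush well, snap-freeze intact pieces and homogenise with cocktail plus 1 mM fresh PMSF. If that fails, put frozen tissue powder straight into 2% SDS buffer at 95 °C.

3. Transfer may be incomplete, which you'll see as large proteins left in the gel after Coomassie staining. Use an 8% gel and a cooled wet transfer at 100 V for 90 minutes with 10% methanol.

4. Your sample may contain too few villi, where ACE2 sits in the brush border. They shed quickly after death, so collect promptly and rinse gently. Isolated epithelium or brush border membranes will enrich the signal. For epithelium, rock washed pieces in cold PBS with 2 mM EDTA and inhibitors for 30 minutes and shake off the villi, since scraping may expose the protein to more gut proteases.

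For the next blot, I'd load 20 and 40 µg of ileum beside 10 µg of kidney, and keep azide out of the HRP secondary because it inhibits the enzyme. If kidney stays faint despite good transfer, switch to an antibody validated on knockout mouse tissue.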